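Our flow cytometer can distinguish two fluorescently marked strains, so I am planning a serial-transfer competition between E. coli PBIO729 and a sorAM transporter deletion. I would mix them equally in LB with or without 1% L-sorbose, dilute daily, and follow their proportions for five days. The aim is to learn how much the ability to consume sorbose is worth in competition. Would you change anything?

Use a deletion of the reductase gene sorE as your competitor. The sorAM mutant still grows on 1% sorbose and benefits from it in broth, so your competition could make a useful pathway seem worthless. Deleting sorE blocks use while sparing growth on glucose and in LB.

You must also allow for the sorE mutant growing worse with 1% sorbose than without it. A competitive loss cannot be assigned wholly to missed nutrition, even if it vanishes in plain LB.

Before mixing, verify parent, mutant and complemented mutant over about 72 hours in minimal medium with sorbose, glucose or no carbon. Next, grow them separately in LB across a descending sorbose series, dividing each area under the curve by its sugar-free counterpart. You are hoping for a concentration at which the parent's ratio clearly exceeds one and the mutant's stays near one.

If such a window exists, compete the strains there, swapping the markers between replicates. If it does not, run parent against the sorE mutant at 1% and report the fitness difference as lost nutrition plus sorbose sensitivity.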